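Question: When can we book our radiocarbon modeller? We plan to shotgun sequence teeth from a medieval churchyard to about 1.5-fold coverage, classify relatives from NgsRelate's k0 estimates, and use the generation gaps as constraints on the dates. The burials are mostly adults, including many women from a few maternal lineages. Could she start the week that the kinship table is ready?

Best answer: Your schedule turns a category inferred from one summary statistic into a fixed input for another model. Later analyses generally accept such inputs and adjust everything else to fit, so a wrong category may never produce a warning.

With ancient capture data, lcMLkin can overstate k0, the unshared part of the genome, enough to group parent and child with siblings, even beyond 500,000 SNPs per person. The reason isn't known, and I can only suspect the same of your pipeline. But a mother and daughter entered as sisters would lose their generation gap and pull the dates together.

Book her for after a confirmation stage, however clean the table looks. Impute each adequately covered genome with GLIMPSE and run ancIBD, counting and summing segments over 12 cM. Parent and child share almost the whole autosomal genome, and siblings roughly three quarters in more fragments. Also plot windowed mismatch rates for every first-degree pair. Parent and child hold near 75% of the unrelated rate, whereas siblings have long runs at 50%, 75% and 100%. Give her a generation constraint only where both checks agree, and a direction only where other evidence identifies the parent.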